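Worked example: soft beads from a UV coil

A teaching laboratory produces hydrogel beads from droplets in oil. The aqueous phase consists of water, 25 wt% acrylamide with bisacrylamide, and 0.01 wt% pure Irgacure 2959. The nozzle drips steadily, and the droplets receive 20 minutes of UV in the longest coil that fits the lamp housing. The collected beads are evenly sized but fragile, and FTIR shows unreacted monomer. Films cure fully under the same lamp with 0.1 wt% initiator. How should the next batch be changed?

Most people would raise the initiator to the film loading, and here they would be right. That move backfires with powders that are mostly surfactant, such as TPO dispersed in Brij 58, where 0.1 wt% can lower interfacial tension enough to cause jetting and scatter the sizes. Pure Irgacure 2959 brings no surfactant with it. The monomer is already concentrated and the exposure cannot easily be extended, so use 0.1 wt% at the same flows, then recheck conversion and diameters. Increase further only as needed, since excess initiator can also impair gelation.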